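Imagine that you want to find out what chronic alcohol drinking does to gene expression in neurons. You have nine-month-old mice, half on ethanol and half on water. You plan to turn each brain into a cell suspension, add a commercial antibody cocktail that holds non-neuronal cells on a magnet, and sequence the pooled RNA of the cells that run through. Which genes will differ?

Test one preparation before committing the cohort. Some laboratories get 90% neurons, but others retain endothelium or oligodendrocytes, whose RNA can masquerade as an alcohol response. By RT-qPCR, non-neuronal markers should drop steeply against Map2 compared with unsorted cells. If they do, keep the cocktail alone. If Olig2 stays, use anti-O4 beads beforehand. If Cldn5 stays, try CD31 beads, although their gain is uncertain. Then count your cells and measure their RNA. With less than about 100 ng, make every library by the same low-input method.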